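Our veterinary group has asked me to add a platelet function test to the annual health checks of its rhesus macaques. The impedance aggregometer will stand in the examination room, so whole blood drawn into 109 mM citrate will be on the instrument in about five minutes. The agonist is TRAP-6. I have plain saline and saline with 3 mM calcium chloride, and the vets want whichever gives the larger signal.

In citrated human blood, the benefit of a calcium diluent depends on the age of the sample. It raises TRAP responses after half an hour of rest, but at five minutes it gives only about 70% of that rested response. Plain saline is already at full strength by then and appears to come out ahead. So my instinct to replace the calcium bound by citrate could cost us signal.

I will provisionally choose plain 154 mM NaCl. Each cell gets 300 µL of warm diluent and 300 µL of blood, three minutes at 37 °C, and then 20 µL of 1 mM TRAP-6, followed by six minutes of recording.

The human evidence is thin, the mechanism is unknown, and macaques may differ. After confirming that their platelets respond to this agonist, I will split blood from several animals and run both diluents side by side at five and 30 minutes. The mean paired difference in area under the curve, with its confidence interval at each time, will guide the final choice.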